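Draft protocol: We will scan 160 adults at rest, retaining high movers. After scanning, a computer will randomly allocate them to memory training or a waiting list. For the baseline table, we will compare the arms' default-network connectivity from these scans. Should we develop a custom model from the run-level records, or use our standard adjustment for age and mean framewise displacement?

Comments: Adjusting for only the average of a complex disturbance can leave its other properties confounded with group. In comparisons of naturally occurring groups, equal mean displacement can conceal different spikiness or rhythm, which may then look like a brain difference.

That requires a systematic link between group membership and the way people move. Here allocation is random and follows the scans, so neither personal traits nor knowledge of the assignment can create one. Any imbalance in movement is chance, which the ordinary confidence interval already allows for. The standard model is sufficient.

1. Calculate each participant's mean framewise displacement and default-network connectivity.
2. Regress connectivity on arm, age and mean displacement.
3. Enter the adjusted difference and its confidence interval in the baseline table.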